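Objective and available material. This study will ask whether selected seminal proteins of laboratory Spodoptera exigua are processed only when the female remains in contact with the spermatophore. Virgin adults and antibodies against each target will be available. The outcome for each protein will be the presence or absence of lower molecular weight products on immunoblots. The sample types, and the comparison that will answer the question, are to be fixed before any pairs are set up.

Sampling and inference. Females will be gently withdrawn five minutes after coupling begins. Males will be kept alive, since they then complete their spermatophores externally, and the finished spermatophores will be collected. Dissected samples alone would leave both sexes' contributions entangled. Virgin male accessory glands will define each protein's form before transfer, because PBP4 undergoes cleavage even in external spermatophores, probably through a male-derived protease. Where products appear in external spermatophores but not in glands, processing will be scored as independent of the female's continued presence.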